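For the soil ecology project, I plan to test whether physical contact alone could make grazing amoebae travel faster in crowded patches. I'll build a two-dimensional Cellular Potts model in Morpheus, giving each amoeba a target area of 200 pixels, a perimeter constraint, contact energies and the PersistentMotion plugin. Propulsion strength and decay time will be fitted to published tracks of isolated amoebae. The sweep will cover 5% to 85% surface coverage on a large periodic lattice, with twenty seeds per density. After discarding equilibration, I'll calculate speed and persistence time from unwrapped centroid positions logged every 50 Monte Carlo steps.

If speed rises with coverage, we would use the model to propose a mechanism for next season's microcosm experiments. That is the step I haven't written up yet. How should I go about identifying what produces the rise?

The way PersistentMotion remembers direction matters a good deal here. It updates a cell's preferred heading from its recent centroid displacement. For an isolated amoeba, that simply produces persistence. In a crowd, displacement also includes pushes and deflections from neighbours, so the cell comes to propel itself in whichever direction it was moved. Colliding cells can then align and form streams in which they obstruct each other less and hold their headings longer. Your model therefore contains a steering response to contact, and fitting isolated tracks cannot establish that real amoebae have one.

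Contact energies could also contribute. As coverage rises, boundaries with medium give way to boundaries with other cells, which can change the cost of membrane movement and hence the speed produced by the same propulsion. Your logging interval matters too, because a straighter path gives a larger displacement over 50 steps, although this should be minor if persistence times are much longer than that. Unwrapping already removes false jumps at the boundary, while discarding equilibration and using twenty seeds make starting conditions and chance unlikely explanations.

Before choosing between steering and adhesion, though, I need to know whether neighbours really block one another. Nothing you have listed requires a cell's pixels to stay connected. Under propulsion, an obstructed amoeba could fragment and pass through another while keeping nearly its target area, paying only a finite perimeter penalty. Opportunities for this multiply with coverage, so there is a risk that the rise would come from motion no amoeba could perform. Centroids would conceal it, since scattered pixels still have a smoothly moving average position.

Make the first step a repeat of the sweep with ConnectivityConstraint switched on, checking that solitary cells still move realistically. Compare dense runs from both versions with each cell coloured separately, and count how many cells are in pieces, remembering that crossing the periodic edge is not a split.

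Should the speed gain vanish when the fragments do, it offers no mechanism for the microcosms. Should it persist in whole cells, remove heading feedback and adhesion in turn to find which it needs.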